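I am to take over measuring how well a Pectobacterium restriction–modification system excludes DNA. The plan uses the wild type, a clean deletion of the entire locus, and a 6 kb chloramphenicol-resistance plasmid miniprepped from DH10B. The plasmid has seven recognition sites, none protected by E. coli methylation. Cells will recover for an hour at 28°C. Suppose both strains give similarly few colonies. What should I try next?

The obvious thought is that the enzyme has nothing to cut, but seven unprotected sites dispose of that.

What bothers me more is judging a missing part by an end result that could arise in several ways. If a bypass sustains the result, the part gets too little credit. I remember that plants with poor cell-to-cell movement of a leaf-bleaching RNA still bleach around their veins, probably because sap and another class of channel deliver it anyway.

What else could keep my plates bare? The deletion takes away the methyltransferase, and methylation also regulates genes. Its loss can unsilence a Type IV nuclease, which cuts methylated DNA, and my DH10B plasmid carries Dcm marks. Each strain might then reject it for a different reason, and I would write off a working defence.

So a null result could mean an exchange of barriers. My next strain will lack only endonuclease activity, and its transformants per microgram over the wild type's will be my measure of restriction. Then I'll offer the full deletion plasmid prepared from itself and from the wild type. A strong preference for its own, lost after passage through E. coli, would implicate methylation. Finally, I'll grow its competent cells with either a methyltransferase construct or empty vector. If I'm right, the construct should help methylated plasmid and do nothing for the mutant's own.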